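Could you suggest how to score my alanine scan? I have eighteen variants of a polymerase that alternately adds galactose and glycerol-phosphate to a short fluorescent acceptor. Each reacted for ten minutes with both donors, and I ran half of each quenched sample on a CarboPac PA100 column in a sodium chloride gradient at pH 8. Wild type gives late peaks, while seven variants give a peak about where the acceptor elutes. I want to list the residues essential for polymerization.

Before calling any residue essential, run the remaining samples on a 25% polyacrylamide gel. On your column, galactose moves a short acceptor earlier and glycerol-phosphate moves it later, so chains that have gained five or more repeats can nearly co-elute with starting material. Those seven variants may still polymerize.

Load unreacted acceptor alongside wild-type, no-enzyme, no-acceptor and single-donor controls, and check that known short products separate. Image fluorescence, then stain with Alcian blue and silver. Count an acceptor-dependent ladder or smear distinct from acceptor and single-transfer bands as activity. Reserve anion exchange for single transfers or longer polymers.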